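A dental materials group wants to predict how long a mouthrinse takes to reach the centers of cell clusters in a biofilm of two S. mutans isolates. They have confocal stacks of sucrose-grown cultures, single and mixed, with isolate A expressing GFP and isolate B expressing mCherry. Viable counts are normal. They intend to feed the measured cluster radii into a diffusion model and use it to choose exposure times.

Diffusion time scales as R²/D, where R is cluster radius and D is effective diffusivity. Doubling the radius therefore quadruples the prediction.

Write the radius of isolate i, grown alone with construct c, as

R(i,c) = R(i,parent) + L(i,c) + noise.

The label term L needs both indices, because an mCherry construct can aggregate one isolate without altering another. Its typical size is unknown, as the evidence is scant. One color per isolate reveals only the sum, and viable counts contain no radius. Separating the terms requires

L(i,c) ≈ mean R(i,c) − mean R(i,parent).

It follows that the group should construct all four combinations and grow them individually with both parents, in three or more independent experiments. They should measure at least five stacks per sample through one spectrally separate counterstain, also comparing form, coverage and thickness.

Strains whose departures consistently exceed replicate variation are rejected. Subtracting L afterward is unsafe, since altered clumping may also reshape the partner. The model should receive radii from fresh 1:1 mixtures of passing strains, checked in both color assignments if all four pass.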